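No virus detected, therefore never infected: that is the tempting verdict on a vaccinated monkey examined months after exposure. Yet some such animals have T cells that recognise a viral protein absent from the vaccine. They probably had an infection and suppressed it. A sample can be perfectly accurate about today and miss an episode that has ended.

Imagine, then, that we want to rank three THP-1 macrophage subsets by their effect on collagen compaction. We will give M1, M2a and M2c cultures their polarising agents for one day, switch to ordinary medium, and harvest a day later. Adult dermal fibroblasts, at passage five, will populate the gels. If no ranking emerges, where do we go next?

Look at the clock. Our collection starts a full day after the stimulus, enough time for a response to come and go. The passing infection here is a surge of TNF-α, IL-1β and IL-18 from M1 cells. We aspirate it when we switch media, and may then declare that the subsets act alike.

We needn't hunt for indirect traces, though, because we can keep the first medium. Its drawback is that the polarising agents in it also affect compaction. So use it as a recipe. Measure its secreted factors in at least three batches, expecting M1 TNF-α on the order of 10 ng/mL, and put recombinant versions into fresh medium at your own measured levels. Test each cocktail with and without its agents. With them, it should reproduce the early medium's effect. Once that holds, rank the subsets using the cocktails without them.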